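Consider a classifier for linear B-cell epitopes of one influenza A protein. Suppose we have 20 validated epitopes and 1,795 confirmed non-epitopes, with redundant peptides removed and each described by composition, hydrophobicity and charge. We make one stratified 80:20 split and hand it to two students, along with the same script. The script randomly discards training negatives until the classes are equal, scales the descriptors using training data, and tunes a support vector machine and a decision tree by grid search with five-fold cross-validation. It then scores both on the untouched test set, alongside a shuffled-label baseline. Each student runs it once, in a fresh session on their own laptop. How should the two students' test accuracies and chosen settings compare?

Undersampling shrinks the majority class to the size of the minority. Our split leaves 16 epitopes and 1,436 non-epitopes for training, so each run keeps just 16 negatives, about 1%. Unless the script fixes its random seed, the students will draw different sets, usually with no negatives in common.

Could both draws nevertheless give the same model? That is unlikely, because 16 peptides represent such a varied class poorly, and we have replaced half the training data. Each validation fold also holds only six or seven peptides, so a single changed prediction can alter which settings win. Since 359 of our 363 test peptides are negatives, accuracy will closely follow any shift in the decision boundary.

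We should therefore expect different accuracies, plausibly by ten percentage points or more, and often different settings. Even the better classifier may switch. Fixing the seed would make the students agree on one arbitrary draw. For a dependable comparison, we should repeat the splitting and undersampling many times and report the spread of sensitivity and specificity.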